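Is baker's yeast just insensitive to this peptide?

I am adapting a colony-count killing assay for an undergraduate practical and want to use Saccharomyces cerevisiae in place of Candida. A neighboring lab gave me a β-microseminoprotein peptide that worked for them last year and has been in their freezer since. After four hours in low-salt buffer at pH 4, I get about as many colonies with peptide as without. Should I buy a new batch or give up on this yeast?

Do neither yet. First mix the peptide with an equal molar amount of EDTA and try again. Frozen β-microseminoprotein peptides can look dead and then kill once a chelator is present. The likely culprit is trace calcium bound to the peptide, which comes along even when your acidic buffer contains none. Your present comparison cannot separate that from degradation or an insensitive yeast.

1. Make four treatments: buffer, 25 µM EDTA, 25 µM peptide, and a premix giving 25 µM of both. Replicate them at the same volume and pH.
2. Use roughly 10,000 cells per tube in your low-salt pH 4 buffer.
3. Ask your neighbors to run the same set on Candida albicans, adding known active peptide of that sequence with EDTA. Try that reference on your yeast too.
4. Plate after four hours at 37°C. Those conditions are established for Candida, so check that your strain survives them in buffer.
5. Work out percent killing as 100 × (1 − treated colonies / control colonies). Peptide goes against buffer, and the premix goes against EDTA alone. Your yeast may be sensitive to the chelator, so do not skip that control.

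If the premix kills baker's yeast, write EDTA into the class protocol. If it kills only Candida, the vial is usable and your strain is insensitive under these conditions. If it kills neither, go to 50 µM EDTA with its own control. Buy more only if the vial keeps falling short of fresh peptide while the reference works and EDTA alone is harmless.

The evidence for recovery after freezing is only qualitative, and I would not assume it carries over between species. You can check any rescue by adding 0.5 mM calcium chloride to one premix tube and 0.5 mM magnesium chloride to a second. If calcium is responsible, colonies should return only in the first.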